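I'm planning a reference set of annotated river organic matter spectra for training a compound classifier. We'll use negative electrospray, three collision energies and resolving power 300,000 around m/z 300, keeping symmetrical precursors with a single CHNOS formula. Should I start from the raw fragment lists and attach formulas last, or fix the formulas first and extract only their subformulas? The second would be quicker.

Your admission test is that something looks uniform along one measured dimension. Such a test passes any mixture whose members are alike in that respect. A phage stock, for instance, can form one density band and still contain two phages, which emerge when all the sequencing reads are assembled without presupposing a genome.

Your equivalent of that band is a peak about 1 mDa wide, and your reads are the fragments. Extracting only subformulas would preserve whatever agrees with the label and throw out the rest, so the classifier could learn mixed peaks as pure examples. Besides isomers, such peaks can conceal ions containing P, Cl or F. The evidence is limited, but points especially to CHOS assignments.

So start from the raw lists. Recalibrate using CO₂ and H₂O losses, and calculate all measured precursor-to-product gaps in each isolation window. Search them at ±0.2 mDa against negative-mode losses that include phosphorus and halogens, with decoys alongside. If losses forbidden by a formula keep turning up above chance, rerun that assignment with the missing elements, and withhold the peak from training until isotopologues or higher resolution clarify it. Apply your subformula filter last.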